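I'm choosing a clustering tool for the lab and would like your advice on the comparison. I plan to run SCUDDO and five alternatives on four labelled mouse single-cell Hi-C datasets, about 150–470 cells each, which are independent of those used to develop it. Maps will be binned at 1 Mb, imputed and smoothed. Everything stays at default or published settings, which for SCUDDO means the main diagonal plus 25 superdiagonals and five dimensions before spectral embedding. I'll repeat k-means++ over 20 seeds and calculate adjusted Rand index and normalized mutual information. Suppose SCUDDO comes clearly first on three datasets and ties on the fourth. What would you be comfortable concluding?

Every tool gets the same labelled cells, and twenty seeds should reveal whether a lead is just k-means luck. I do wonder whether 25 superdiagonals and five dimensions might be a fortunate choice. That would worry me if you had picked them after seeing these scores, or if the developers had tuned them on these datasets. But the settings are fixed in advance, the data are independent of development, and the rivals are also running as published. A lucky fit is unlikely to carry over to three new datasets and hold level on a fourth. Other settings might do worse, but the defaults are what the lab would actually use, so this comparison answers your question.

Assuming both metrics agree, I'd be comfortable concluding that, at standard settings, SCUDDO recovers the known groups better than these five alternatives on three datasets and matches the best on the fourth. For mouse single-cell Hi-C of similar size at 1 Mb, I'd adopt it as the lab's default.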